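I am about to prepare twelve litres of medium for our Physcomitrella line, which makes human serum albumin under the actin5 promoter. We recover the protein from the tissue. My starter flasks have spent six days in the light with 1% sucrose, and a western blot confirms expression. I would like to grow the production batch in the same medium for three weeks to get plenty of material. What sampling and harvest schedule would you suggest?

Change the medium before you fix the schedule. A band on day 6 says little about day 21, because moss in 1% sucrose can produce normally at first and then lose nearly all its product. Switching to glucose risks a similar loss with little growth benefit, and darkness will not rescue sucrose cultures.

Make the twelve litres as sugar-free Knop with microelements and 1 g/L MES, adjusted to pH 5.5. Use a little for a pilot in the light, inoculating at around 100 mg dry weight per litre.

Give the pilot three arms in triplicate: no supplement, 10 µM 1-naphthaleneacetic acid, and 1% sucrose. The last arm is worthwhile because the loss has not been established across different proteins. Both supplements should induce caulonema, but only the auxin is likely to increase albumin.

Sample on days 7, 9, 14, 18 and 21 for albumin, biomass and nitrate. Scale up whichever arm and harvest date maximise albumin per gram times total fresh weight. Keep the untreated flasks to the end, since their content may continue rising well after the first week.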